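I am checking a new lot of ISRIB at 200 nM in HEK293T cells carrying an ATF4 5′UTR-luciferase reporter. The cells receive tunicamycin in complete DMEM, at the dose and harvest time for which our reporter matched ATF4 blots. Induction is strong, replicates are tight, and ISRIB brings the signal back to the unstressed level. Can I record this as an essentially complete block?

Yes, you can. This reporter can overstate ATF4 suppression during cysteine/methionine starvation, where it is weakly induced and protein persists after luminescence reaches baseline. Your cells are fully fed and under ER stress, in the very conditions you checked against blots, so the usual reading applies.

Calculate inhibition as (S − I)/(S − U), using the mean signals for tunicamycin alone (S), tunicamycin plus ISRIB (I), and unstressed cells (U). Record the value with its replicate variation and put the lot into use. No additional blot is needed.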